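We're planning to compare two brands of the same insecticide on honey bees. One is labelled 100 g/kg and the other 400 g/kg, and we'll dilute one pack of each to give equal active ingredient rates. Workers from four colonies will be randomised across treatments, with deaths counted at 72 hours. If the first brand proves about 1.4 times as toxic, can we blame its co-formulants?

Colony differences are the usual objection, but your randomisation deals with those. I'm more concerned that your treatments are equal only on paper. Separately manufactured materials differ in ways their descriptions omit, and the consequences get assigned to whatever was being studied. Sugar analysts can count fucose that is absent, probably because their fucose-removing enzyme carries traces of another enzyme.

Your unlisted difference could simply be dose. If the first pack runs 20% strong and the second 15% weak, that alone gives a ratio of about 1.4, with the co-formulants wrongly accused.

Commercial pesticides do depart from their labels by such amounts. Have three portions of each pack assayed by chromatography against a certified standard, and dilute from those values. Confirm the concentration of every spray solution, multiply it by the measured deposit, and compare the brands on those delivered rates. Pursue the co-formulants only if the gap remains.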